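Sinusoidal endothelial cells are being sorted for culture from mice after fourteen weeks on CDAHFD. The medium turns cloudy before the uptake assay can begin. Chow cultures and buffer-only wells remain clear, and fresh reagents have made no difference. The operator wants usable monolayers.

Put penicillin (200 U/mL), streptomycin (200 µg/mL) and gentamicin (70 µg/mL) in every buffer from digestion onward, and maintain antibiotics after plating. The liver itself probably contains gut bacteria, so replacing reagents cannot help. Check by microscopy and liver 16S qPCR. These working doses come from stellate isolation and may not sterilize, so pilot them, inspect daily and treat controls equally. Also avoid green labels when sorting, because these fibrotic livers contain fragile, apparently stellate cells whose plentiful droplets fluoresce green.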